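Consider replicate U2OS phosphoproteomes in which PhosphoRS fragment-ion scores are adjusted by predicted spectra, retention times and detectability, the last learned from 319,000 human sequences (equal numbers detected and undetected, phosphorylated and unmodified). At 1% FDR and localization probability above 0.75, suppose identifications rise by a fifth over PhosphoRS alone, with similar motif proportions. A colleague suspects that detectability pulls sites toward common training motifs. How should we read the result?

The detail to notice is that detectability is only one adjustment to a score built on fragment ions. Identifying a peptide and placing its phosphate are different decisions. The candidates for placement have the same amino acid sequence, mass and cleavage sites, so much of what makes a peptide detectable is common to all of them and does little to favour one position.

Could the model still have learned to prefer a familiar context, such as serine followed by proline? It could, since balancing detected and undetected sequences does not balance motifs. To distort the result, though, that preference would have to overrule the fragment evidence, or decide ambiguous cases, often enough to change the composition of the reported sites. Where site-determining ions are good, it has little room to act. Where they are weak, predicted intensities and retention times also contribute evidence about the isomers.

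The motif comparison tests the suspicion fairly directly, because PhosphoRS alone has no learned motif preference. After a gain of a fifth, the additions make up about a sixth of the list. As a rough illustration, if proline-directed sites were 40% of the original set and 80% of the additions, their overall share would rise to about 47%. Reassigning existing sites toward that motif would raise it further. With thousands of sites and replicate samples, such a shift would be easy to see, and the proportions here are similar. A slight preference or an occasional misplaced phosphate could go unnoticed, but neither would alter the overall motif picture.

We should read the result as a gain in sensitivity. Rescoring recovers about 20% more identifications at the same nominal FDR and localization threshold, with no sign that it has appreciably distorted the motifs of the U2OS phosphoproteome.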